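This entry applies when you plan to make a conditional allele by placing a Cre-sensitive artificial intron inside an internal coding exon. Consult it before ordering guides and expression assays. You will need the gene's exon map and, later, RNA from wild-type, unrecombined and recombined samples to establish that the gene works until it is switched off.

The customary distant qPCR also counts defective messages. The cassette's donor can splice to the following exon, dropping the host exon's tail even before Cre, and almost completely afterwards.

1. Pick a site where losing that tail shifts the frame and brings an early stop, which should inactivate skipped products.
2. Sequence RT-PCR products spanning the host exon in all three samples, because labs get differing results.
3. Assay both the tail's junction with the following exon and a distant junction, reporting 100 × 2^(−ΔΔCt) percent of wild type. Skipped messages lack the first, so judge losses by that one.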